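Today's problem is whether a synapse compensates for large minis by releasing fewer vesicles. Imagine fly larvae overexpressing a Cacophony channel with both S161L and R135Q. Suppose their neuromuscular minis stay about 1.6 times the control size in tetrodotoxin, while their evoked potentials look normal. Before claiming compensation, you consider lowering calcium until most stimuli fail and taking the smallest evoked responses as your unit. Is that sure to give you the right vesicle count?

Make the low-calcium recordings, and hold back the claim of compensation until you have seen them. But no, they are not sure to work. The procedure is workable, it has not been proven better, and it needs quanta that stand clear of the noise.

Think about what happens if you skip it. At these junctions, minis can stay enlarged after tetrodotoxin has removed the giant events. They may contain several vesicles, or they may be truly larger quanta. If single quanta are unchanged, your divisor is 1.6 times too big and your count is nearly 40% too low. That error alone would look like compensation. The single-vesicle response appears about normal, but the evidence is limited and comes from one genotype, so check your own animals.

Begin by overlaying the mutant and control mini histograms. Then take a few preparations of each genotype and stimulate in 0.14 mM calcium, with no tetrodotoxin. If multiquantal responses persist, go down to 0.1 mM so that most stimuli fail. Plot the amplitudes, and read the quantal size, q, from the first peak above the failures. If you see no clear peak, adjust calcium for each genotype to about 80% failures and collect about 100 successes.

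You can also calculate quantal content as ln(trials/failures). That needs no mini size, but it assumes Poisson release and holds only at that calcium concentration, so it cannot tell you about compensation in your working saline.

Now let the peak decide. If it matches the enlarged minis, keep the ordinary ratio and investigate vesicle size or receptors. If no peak resolves, report evoked amplitudes and failure rates, and claim no quantal size. If it is normal and below the mean mini, describe the minis as possibly multivesicular and try dividing the working-calcium response by q, after correcting for nonlinear summation. Should the apparent drop in release then vanish, do not claim compensation.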